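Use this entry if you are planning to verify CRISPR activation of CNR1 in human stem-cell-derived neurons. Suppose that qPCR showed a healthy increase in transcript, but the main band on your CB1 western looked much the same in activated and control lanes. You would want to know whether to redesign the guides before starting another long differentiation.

Examine the weaker bands first. In mouse cultures probed with Immunogenes anti-CB1, activation raises a faint 45 kDa band while the main 33 kDa band looks unchanged. Labs' results are mixed, and the pattern is not established in human cells, so test yours. Using twofold dilutions, measure each band in its linear range, normalize to actin, and divide by its own control mean. Report them all by mass. If one rises, keep the guides and confirm with a second antibody. If none does, try another antibody before redesigning anything.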